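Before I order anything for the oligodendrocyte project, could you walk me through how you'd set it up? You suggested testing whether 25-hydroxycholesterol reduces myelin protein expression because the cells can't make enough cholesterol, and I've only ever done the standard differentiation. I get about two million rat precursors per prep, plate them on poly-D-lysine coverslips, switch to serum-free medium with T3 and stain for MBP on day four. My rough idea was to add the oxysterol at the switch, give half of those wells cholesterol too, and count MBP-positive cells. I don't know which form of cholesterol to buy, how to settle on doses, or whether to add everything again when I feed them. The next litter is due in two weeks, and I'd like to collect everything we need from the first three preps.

Your plan is sound. Order 25-HC, water-soluble cholesterol (the methyl-β-cyclodextrin complex), plain methyl-β-cyclodextrin, ordinary cholesterol, and antibodies to Olig2 and cleaved caspase-3. Make 10 mM 25-HC in ethanol, and dose the complex by its cholesterol content, usually about 4% by weight. At 20,000 cells per 12 mm coverslip, you will have plenty.

1. Use prep one for doses. Test 0, 0.1, 0.3, 1 and 3 µM 25-HC against 0, 2.5, 5 and 15 µM cholesterol in duplicate. Choose a 25-HC dose that lowers MBP without cell loss, and the lowest cholesterol dose that rescues.
2. In prep two, run vehicle, 25-HC, cholesterol and both in triplicate. Cyclodextrin can trap 25-HC and mimic rescue, so also test 25-HC with matched empty carrier and with ethanol-dissolved cholesterol (5 to 10 µg/mL).
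3. Repeat this with prep three, giving you three biological replicates of the main comparison.

Add everything at the T3 switch and again at the day-two feed, keeping ethanol equal throughout. Score MBP-positive cells blind as a fraction of Olig2-positive cells, along with sheet area and caspase staining, since selective death can resemble blocked differentiation.

Freeze day-two RNA from spare wells of every prep, covering all four main conditions. Reduced Hmgcs1 and Sqle would support suppressed synthesis, while raised Abca1 would suggest efflux contributes too. Check that Hmgcs1 and Sqle stay low in the rescued wells, because in some cells soluble cholesterol reverses their repression by 25-HC. If they recover along with MBP, the inhibition may simply have been cancelled, and the rescue won't show that cholesterol was limiting.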